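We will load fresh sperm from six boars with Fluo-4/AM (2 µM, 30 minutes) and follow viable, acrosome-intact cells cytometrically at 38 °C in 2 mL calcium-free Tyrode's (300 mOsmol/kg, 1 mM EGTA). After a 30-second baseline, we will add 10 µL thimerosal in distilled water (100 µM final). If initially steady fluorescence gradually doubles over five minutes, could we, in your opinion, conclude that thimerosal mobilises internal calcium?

Let's ride along with one sperm. For thirty minutes it takes up Fluo-4/AM and cleaves it, trapping the indicator. It then finds itself in EGTA, where free external calcium is too low to supply meaningful influx. Its stores in the acrosome and neck may slowly drain while it waits, but that would shrink a later response. The steady baseline suggests that temperature and dye processing have largely settled.

Now 10 µL of water arrives. Could swelling or mixing raise its calcium? We are diluting 2 mL by 0.5%, lowering osmolality by about 1.5 mOsmol/kg, whereas we would expect a substantial osmotic response to need tens. A few cells briefly meet a more dilute plume, but mixing removes it within seconds. That disturbance might give us a blip or small step, but hardly a progressive doubling over five minutes. A matched water addition would document this, along with any drift.

Over the following minutes, thimerosal modifies the cell's thiols, including those on calcium release channels and pumps. Could our sperm simply be dying or losing its acrosome? If so, it leaves our gate, and even a leaky membrane would expose it to EGTA with almost no calcium to admit. Each cell crosses the laser only once, so the cells we count late are still intact and have not been progressively bleached. A doubling in them is best explained by rising free calcium, and the only substantial supply is inside the cell.

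So yes, we could reasonably conclude that 100 µM thimerosal mobilises internal calcium in viable, acrosome-intact boar sperm. We would not yet know which store supplies it, or whether channels open or inhibited pumps unmask a resting leak, and doubled fluorescence need not mean exactly doubled calcium.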